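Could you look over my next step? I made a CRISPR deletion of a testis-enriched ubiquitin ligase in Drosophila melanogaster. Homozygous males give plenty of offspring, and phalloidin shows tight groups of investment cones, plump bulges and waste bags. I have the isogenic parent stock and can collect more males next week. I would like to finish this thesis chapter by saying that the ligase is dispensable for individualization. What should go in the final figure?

Put electron micrographs of mature cysts in that figure, and hold off on "dispensable" until you have scored them. Cones can move together without wrapping spermatids in membrane, and the cysts that succeed can keep a male fertile. A mutant that looks like yours can fail in around half its cysts. There is too little evidence to say how common that is, so your own sections must decide.

1. Choose now how large a difference from the parent stock you will accept as normal.
2. Fix testes from several males of each genotype at two to four days old, and cut cross-sections for transmission electron microscopy.
3. Pick centrally placed cysts with differentiated mitochondrial derivatives and an electron-dense major derivative. Young cysts share cytoplasm normally, and darkening starts before individualization, so measure how often unfinished cysts slip through in the parent stock.
4. Score enclosure. All 64 spermatids should have separate membranes, each surrounding one axoneme and its derivatives. Multiple axonemes in one cytoplasm mean failure.
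5. Score cytoplasm removal on its own, since enclosed spermatids can still carry large cytoplasmic fingers. Active effector caspase signal lingering behind the bulge supports poor clearance, provided your mutant stains at all.
6. Plot both defective fractions per male, counting each cyst once. Zero failures in n independent cysts gives a 95% upper bound near 3/n, so 60 clean cysts still allow about 5%. Clustering within males makes that optimistic.

If both scores fall within your margin, call individualization normal. If some cysts fail, check earlier mitochondrial differentiation and axonemal tubulin polyglycylation, because abnormalities there could make the failure secondary. Partial failure in a null means the ligase contributes without being essential, and double mutants can test for overlapping pathways.

Should the thesis be due first, report fertility and apparently normal cone movement, and leave the requirement open.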